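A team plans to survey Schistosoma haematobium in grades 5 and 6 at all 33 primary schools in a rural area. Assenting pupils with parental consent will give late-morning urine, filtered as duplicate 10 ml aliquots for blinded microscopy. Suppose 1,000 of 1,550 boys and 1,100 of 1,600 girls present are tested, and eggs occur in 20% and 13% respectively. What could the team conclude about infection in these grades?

I count 200 positive boys and 143 positive girls, giving 343 of 2,100, or about 16%. My first concern is the untested third. If their prevalence were half or one and a half times that of participants, the overall figure would be about 14% or 19%. Reaching 50% is impossible among those present, and so is falling below 10%, even if every untested pupil were negative.

Could participation create the sex difference? It was similar in boys and girls, at 65% and 69%. If untested boys resembled tested boys, untested girls would need about 35% prevalence to close the gap. I see nothing suggesting such selective refusal, though participation by school and age is easy to check.

I also consider missed infections. Late-morning collection and duplicate filtration suit this parasite, but egg output varies daily, so one specimen will miss some light infections. That makes the estimate somewhat low.

I would conclude that urogenital schistosomiasis is moderately endemic among pupils attending these grades, with about 16% detectably shedding eggs and boys affected roughly one and a half times as often as girls. True prevalence is probably somewhat higher, and individual schools may differ considerably.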